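A hasty analyst sees poly(lactic acid) crystallise below 100 °C and assigns the disordered crystal form, as the pure polymer's rule dictates. With polyethylene glycol added, however, the ordered form can grow there, and the misassignment inflates the calculated crystallinity. A boundary established for one material need not hold for its relatives.

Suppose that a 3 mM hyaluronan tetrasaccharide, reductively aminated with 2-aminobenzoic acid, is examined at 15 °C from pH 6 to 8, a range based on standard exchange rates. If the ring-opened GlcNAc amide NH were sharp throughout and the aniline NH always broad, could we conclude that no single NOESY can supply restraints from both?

This search also inherits its boundary from other substances.

| Part | Polymer | Linker |
|---|---|---|
| Source of rule | Pure polymer | Generic NH groups |
| New case | Plasticised blend | Labelled sugar |
| Wrongly excluded | Ordered crystals below 100 °C | A usable amide above pH 9 |

The conclusion would therefore abandon a workable experiment. The reported optimum for this compound is pH 9.4. Protonation probably keeps the aniline exchanging in mild alkali, while the amide survives more base than expected.

Extend the series to about pH 10 at 15 °C, using small steps above 8.5. Track each linker NH separately, and acquire the NOESY where the poorer signal is best. Assign proton and carbon shifts there and at pH 6. Negligible differences support one conformation across the range, whereas substantial ones mean that the structure may describe only the alkaline form.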